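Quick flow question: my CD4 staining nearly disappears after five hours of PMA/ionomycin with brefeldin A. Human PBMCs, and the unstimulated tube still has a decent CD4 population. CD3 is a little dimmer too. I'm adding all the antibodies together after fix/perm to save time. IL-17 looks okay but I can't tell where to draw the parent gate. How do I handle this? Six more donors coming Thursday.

Gate on live CD3-positive, CD8-negative cells. PMA makes human T cells internalize and degrade CD4, and slightly dimmer CD3 is normal too. Staining before fixation won't bring CD4 back, so you can keep your single staining step if the clones tolerate fix/perm.

That gate includes gamma-delta and some MAIT cells, both of which can make IL-17, so report it as CD8-negative T cells and exclude gamma-delta cells if you have a spare channel.

Before Thursday, test your CD8 antibody on one stimulated sample, adding fixable viability dye before fixation. Try CD4 clone SK3 in a bright fluorochrome alongside, as it often resolves the remaining signal. If you need strictly CD4 cells, purify them by negative selection before stimulating.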